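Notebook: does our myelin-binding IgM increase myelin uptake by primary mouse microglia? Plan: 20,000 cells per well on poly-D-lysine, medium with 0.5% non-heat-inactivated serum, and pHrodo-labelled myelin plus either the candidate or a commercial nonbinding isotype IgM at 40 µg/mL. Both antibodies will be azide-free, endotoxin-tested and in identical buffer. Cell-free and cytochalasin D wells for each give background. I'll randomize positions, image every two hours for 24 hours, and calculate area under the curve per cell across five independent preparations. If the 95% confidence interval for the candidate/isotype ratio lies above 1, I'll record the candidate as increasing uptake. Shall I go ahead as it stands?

The unheated serum catches my eye first, because IgM bound to myelin can fix complement and send it to microglial CR3. That is a legitimate way for the candidate to work, however, and both arms get the same serum. Heating it could remove the very effect I want to detect, so it stays.

Could the signal rise without more engulfment? A pentameric antibody may clump myelin, but pHrodo is dim until acidified, and the cell-free and cytochalasin wells for each antibody should account for fluorescent clumps outside cells. Five independent preparations are also a reasonable basis for the interval, provided each contributes one paired ratio.

That leaves the denominator. I'm treating the commercial isotype as though it were buffer, when it is an actual antibody, probably from a myeloma or hybridoma and perhaps purified from ascites. Being sold as nonbinding usually means it gives little background staining, which says little about a day on live phagocytes at 40 µg/mL. IgMs are often weakly polyreactive, and stored preparations can contain aggregates. These could occupy uptake receptors or consume the small supply of complement in 0.5% serum. Matching the buffer and excluding azide and endotoxin addresses neither possibility.

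If the isotype cut uptake by a quarter and the candidate did nothing, I would get a ratio of about 1.33. The same vial would reproduce that bias in all five preparations, so the interval could sit comfortably above 1. None of my background wells would expose it, since none measures normal uptake without antibody. The isotype is more likely to be inert than not, but my whole conclusion rests on that, and testing it costs a few wells.

I'll go ahead with one addition, a myelin-plus-buffer arm without antibody in every preparation. I'll record increased uptake only if the candidate exceeds both that arm and the isotype by my interval criterion, and I would be fairly confident in a result that passed both comparisons.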